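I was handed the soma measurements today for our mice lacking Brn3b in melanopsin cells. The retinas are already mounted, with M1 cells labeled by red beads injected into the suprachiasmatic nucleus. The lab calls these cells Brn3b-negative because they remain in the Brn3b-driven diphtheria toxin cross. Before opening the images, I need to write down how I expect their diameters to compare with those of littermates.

I expect smaller somas. A locus can be too quiet to kill a cell with toxin yet active enough to influence its growth. Brn3b and soma size both fall from M4 through M2 to M1, and deletion can push M1 cells lower still, with entrainment becoming less robust. I will check for transcript in bead-labeled control cells by fluorescent in situ hybridization, taking mean intensity minus background against a knockout reference. Then I will compare diameters at matched retinal positions. The evidence is limited, so my first retinas must supply the effect size.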